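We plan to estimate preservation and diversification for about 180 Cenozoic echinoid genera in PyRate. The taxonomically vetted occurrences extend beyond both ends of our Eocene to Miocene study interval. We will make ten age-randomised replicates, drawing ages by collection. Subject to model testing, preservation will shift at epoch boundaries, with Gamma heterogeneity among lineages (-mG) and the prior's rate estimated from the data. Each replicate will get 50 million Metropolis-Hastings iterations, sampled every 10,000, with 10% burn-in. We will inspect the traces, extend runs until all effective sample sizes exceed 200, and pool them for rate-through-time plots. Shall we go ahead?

Each fossil enters as a genus name and an age range, so our first concern is whether either gets distorted on the way to a rate. Synonyms could turn one lineage into a false extinction and origination, but the vetting addresses that. Fossils from one bed could drift millions of years apart during randomisation, but drawing ages by collection keeps them together. Nor should first and last appearances pile up at our study limits, since the occurrences continue beyond both.

Once in the model, a gap in the record can become either poor preservation or true absence. A poorly sampled Oligocene could thus masquerade as late Eocene extinction, but epoch shifts give that shortfall somewhere appropriate to go. Likewise, Gamma heterogeneity should absorb much of the contrast between readily buried irregular echinoids and the more fragile regular forms, while estimating the prior's rate spares us an arbitrary preservation scale. Variation within epochs could still blur brief events, though with 180 genera we would expect to resolve mainly broad changes anyway.

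Each chain then yields 5,000 samples, of which 4,500 survive burn-in. Origination and extinction times for sparsely recorded genera may mix slowly, but we are already inspecting traces and extending runs. At pooling, a longer chain could give its set of ages extra weight. That would matter only if both run lengths and rate histories differed substantially, which seems unlikely to escape our inspection. Otherwise, disagreement among replicates becomes wider credible intervals, which is where dating uncertainty belongs.

We can be fairly confident that the design covers the likeliest sources of a false signal. We should go ahead as planned, using the preservation model that testing supports.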